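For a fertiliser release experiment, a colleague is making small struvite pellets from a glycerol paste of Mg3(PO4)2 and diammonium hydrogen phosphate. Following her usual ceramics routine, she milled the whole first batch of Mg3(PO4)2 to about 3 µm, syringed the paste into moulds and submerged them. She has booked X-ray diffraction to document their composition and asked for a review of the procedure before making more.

The milling step needs changing. These pellets may contain plenty of dittmarite and almost no struvite, with no extra conversion to show for the grinding. Fine powder apparently limits water entry even into small pieces, favouring the product with one crystal water over that with six.

She should remake them with roughly 13 µm powder, exchanging about a quarter for her fines only if syringing needs easing. Evidence beyond one formulation is lacking, so she should quantify both hydrates in both batches by Rietveld refinement after three and seven days.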